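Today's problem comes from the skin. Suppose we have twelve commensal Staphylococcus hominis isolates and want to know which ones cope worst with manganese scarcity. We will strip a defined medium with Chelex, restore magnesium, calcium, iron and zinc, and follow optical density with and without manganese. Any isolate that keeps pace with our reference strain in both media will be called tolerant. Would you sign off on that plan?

Look at what we restored. In Staphylococcus aureus, the manganese-sensitive ΔrsaC mutant lags when manganese, iron and zinc are absent, yet just 1 µM iron erases the lag, perhaps by replacing manganese in some enzymes. Our isolates might fool us similarly. So omit all three metals, return each separately at 1 µM, and compare every isolate with the reference, in the bare medium too. Keep any that manganese rescues, even if iron does as well, and test specificity independently, say with a manganese-starvation reporter. We will score tolerance only after comparing growth with and without iron.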